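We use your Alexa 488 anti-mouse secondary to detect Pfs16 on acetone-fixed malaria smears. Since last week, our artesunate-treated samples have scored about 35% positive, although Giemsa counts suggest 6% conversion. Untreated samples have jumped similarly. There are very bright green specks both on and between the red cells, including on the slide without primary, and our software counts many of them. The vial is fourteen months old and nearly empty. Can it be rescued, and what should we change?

Probably, yes. Bright specks without primary suggest aggregated secondary, which can usually be spun out.

- Centrifuge at 12,000 to 16,000 g for 10 minutes at 4°C and use only the supernatant. If too little remains, dilute before spinning.
- Stain at about 1:1,000 in fresh, 0.2 µm filtered 3% BSA/PBS. Keep slides wet and wash three times for five minutes.
- Compare spun, unspun and no secondary on slides without primary. Specks on all three implicate your buffers or mountant.
- Count only parasite-sized objects containing a DAPI or Hoechst signal.

Set aside scores since last week, then reanalyse the images or stain spare smears, checking some by eye. Order a replacement anyway, switching if specks survive spinning, and store it in aliquots away from light.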